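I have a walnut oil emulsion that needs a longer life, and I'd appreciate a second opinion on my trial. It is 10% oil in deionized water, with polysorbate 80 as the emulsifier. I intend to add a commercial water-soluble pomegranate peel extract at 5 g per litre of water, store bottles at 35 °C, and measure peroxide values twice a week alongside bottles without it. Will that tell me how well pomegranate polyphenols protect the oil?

First dissolve your lot at 5 g/L in the water you will use, and measure its pH against that water alone. The polyphenols named on a label do not tell you what the whole powder does to pH. In milk-free margarine, a commercial green tea extract takes the water phase from nearly 8 to a little above 4, although catechins are very weak acids. Treat your pomegranate product's pH as unknown until you have read it, particularly as deionized water has almost no buffering.

Acidity generally makes iron and copper more soluble, so if your two sets of bottles differ in pH, you cannot assign the peroxide difference to polyphenols alone.

Make both emulsions and check their pH with a calibrated glass electrode. If they agree, your two sets are enough. Otherwise, add a third, free of extract and adjusted to the extract emulsion's pH with dilute hydrochloric acid or sodium hydroxide. Store them together, and report the extract's protection against the extract-free bottles that share its pH.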